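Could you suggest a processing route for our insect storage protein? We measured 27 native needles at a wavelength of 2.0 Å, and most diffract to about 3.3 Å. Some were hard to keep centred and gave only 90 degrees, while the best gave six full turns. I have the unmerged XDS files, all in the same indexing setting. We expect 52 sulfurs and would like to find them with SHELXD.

Your most consequential choice is the merging program. Bijvoet differences from sulfur are around 1%, and a routine AIMLESS merge can leave scaling errors that hide them however many needles you add.

1. Give all 27 files to phenix.scale_and_merge with Friedel mates separate, so that they receive local scaling and anomalous weighting.
2. Lower minimum_datafile_fraction from 0.30 to below your smallest-to-largest ratio of observation counts. Yours is roughly 0.04, so try 0.03, or the short sweeps will be excluded.
3. Keep needles whose individual anomalous correlation is around zero, which is normal here.
4. Pass the merged intensities to SHELXC, and cut where d″/σ, the mean anomalous difference over its error, falls to about 1.3–1.4.
5. Run up to 10,000 SHELXD trials, look for a detached high-scoring group on the CCall against CCweak plot, and confirm it by density modification.

If the signal stays weak, add long, low-dose sweeps, aiming for multiplicity in the hundreds. Support for this route comes from one protein, so compare another merge alongside it.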